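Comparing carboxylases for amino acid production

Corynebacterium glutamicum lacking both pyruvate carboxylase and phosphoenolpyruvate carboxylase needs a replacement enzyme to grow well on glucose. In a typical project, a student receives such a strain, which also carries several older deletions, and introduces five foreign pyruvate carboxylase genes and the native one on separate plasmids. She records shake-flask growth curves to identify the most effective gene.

An unrelated defect in a host can cap its growth, making unequal enzymes, including the native one, appear equal. Before ranking, therefore, grow the true wild type, the native-gene strain and an empty-vector control in the same medium. Measure exponential slopes of ln(OD) against time, and divide the native-gene rate by the wild-type rate. Plasmid burden can explain a modest deficit. If the deficit is severe and the candidates cluster, rebuild only the necessary deletions in a healthy parent, repeat the controls, and compare every gene again.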